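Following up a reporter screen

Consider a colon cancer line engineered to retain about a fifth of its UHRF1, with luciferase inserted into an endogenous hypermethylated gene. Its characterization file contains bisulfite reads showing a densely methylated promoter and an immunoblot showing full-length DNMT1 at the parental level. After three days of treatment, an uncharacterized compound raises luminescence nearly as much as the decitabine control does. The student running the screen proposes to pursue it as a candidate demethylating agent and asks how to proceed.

The proposal is sound. Strong induction of a densely methylated gene usually points to methylation loss, because inhibitors of histone modifiers do little to such genes on their own.

That reading becomes unreliable when cells carry scarce, truncated DNMT1. Such protein can maintain methylation while leaving genes primed, probably because it recruits repressors poorly. EZH2, EED or class I HDAC inhibitors alone can then raise a reporter roughly tenfold or more with methylation unchanged.

Here, the immunoblot shows full-length DNMT1 in normal amounts. The line was sensitized through UHRF1, and histone-directed inhibitors are expected to have only marginal to moderate effects in such cells. A response approaching that of decitabine therefore makes demethylation the leading explanation, and the ordinary follow-up applies.

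1. Repeat the 72-hour treatment with fresh compound in a dose series. Include replicate vehicle and decitabine wells on the same plate.
2. Measure viability in parallel, and choose an active dose that leaves the cells reasonably healthy.
3. Calculate fold induction as treated signal divided by vehicle signal in the same line. Judge its size against the decitabine wells, since fold changes depend on the locus and reporter background.
4. Confirm by qPCR that the transcript rises, which excludes an effect confined to the luciferase enzyme.
5. Bisulfite-sequence the promoter from cells given vehicle, compound or decitabine, as for any claim of demethylation.

If the transcript rises and promoter methylation falls, the student can report the compound as hypomethylating at this locus and begin looking for its target. Until the sequencing is back, "candidate demethylating agent" is the right description.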